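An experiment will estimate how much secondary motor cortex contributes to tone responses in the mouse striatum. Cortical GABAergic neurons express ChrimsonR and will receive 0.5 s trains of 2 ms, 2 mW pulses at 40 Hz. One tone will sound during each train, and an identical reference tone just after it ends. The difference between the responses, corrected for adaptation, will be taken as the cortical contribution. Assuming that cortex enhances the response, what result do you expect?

Model answer: The control measurement is taken immediately after the treatment. Such a control is valid only if the system has recovered, and a network's recovery can greatly exceed the decay times of its elements. Any carryover makes control and treatment more alike.

The reference tone may therefore arrive while cortex is still suppressed. I expect both responses to be reduced and their difference to understate the cortical contribution, perhaps enough to suggest that there is none. The size of the error cannot be predicted, because the duration varies with the preparation and the cause is unknown.

In this cortex, fast ChrimsonR trains can leave inhibition after the light ends, while pulses 100 ms apart can silence completely. The experimenter should start at 10 Hz with the same pulses, and record cortical firing in awake mice at 5, 10, 20 and 40 Hz. The right rate is the lowest that gives nearly complete suppression, with the reference tone placed after the measured return to baseline. Another region would need its own calibration, beginning at 20 Hz for the superior colliculus.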